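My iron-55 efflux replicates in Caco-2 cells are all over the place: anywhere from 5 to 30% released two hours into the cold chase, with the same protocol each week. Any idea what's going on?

I'd suspect the state of the monolayers first, since differentiation and iron status change both ferroportin levels and how much label gets locked in ferritin. Fix the seeding density, use 21-day cultures within about ten passages, and stick to one serum lot and feeding schedule. On inserts, check TEER before and after.

Next is surface-bound iron coming off during the chase. Prepare the label fresh with ascorbate or NTA, and wash with a chelator such as 100 µM deferoxamine before starting. Also keep the iron acceptor constant, for example with fresh apotransferrin.

To distinguish them, add a five-minute sample and a 4 °C plate. Variable early or cold release means surface carryover or leakage, while later divergence at 37 °C points to the cells. If wells disagree within a plate, check washing and detachment first.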